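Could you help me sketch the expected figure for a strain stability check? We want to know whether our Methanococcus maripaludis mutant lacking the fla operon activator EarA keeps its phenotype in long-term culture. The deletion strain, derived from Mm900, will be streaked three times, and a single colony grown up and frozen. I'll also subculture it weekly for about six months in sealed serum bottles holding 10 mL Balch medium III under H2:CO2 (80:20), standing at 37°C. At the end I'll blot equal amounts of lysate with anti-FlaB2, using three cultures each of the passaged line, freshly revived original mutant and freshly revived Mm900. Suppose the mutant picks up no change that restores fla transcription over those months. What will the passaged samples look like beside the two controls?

An anti-FlaB2 blot reports accumulated archellin, whether or not it has been assembled into filaments. Without EarA, the flaB2 gene remains intact but is transcribed so weakly that the protein is ordinarily undetectable. A band in the passaged line would therefore require much more synthesis or another source of signal.

One possibility is that hydrogen limitation in standing, sealed bottles, which favours archaellation, raises residual expression. It would have to compensate for the missing activator, which is unlikely, and the revived mutant grown and harvested alike would experience the same conditions. Another is that passage changes FlaB2 stability or glycosylation. Such changes can alter an existing band, but with so little transcript there is almost no protein to stabilise or shift. Any unrelated cross-reacting band should appear in the controls as well.

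The expected figure has a clear FlaB2 band in all three Mm900 lanes and no detectable band at that position in either the three revived mutant lanes or the three passaged lanes, with comparable total protein staining throughout. The passaged line will look like the original mutant, showing that the FlaB2-negative phenotype persisted for six months, although changes elsewhere in the genome would go unseen.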